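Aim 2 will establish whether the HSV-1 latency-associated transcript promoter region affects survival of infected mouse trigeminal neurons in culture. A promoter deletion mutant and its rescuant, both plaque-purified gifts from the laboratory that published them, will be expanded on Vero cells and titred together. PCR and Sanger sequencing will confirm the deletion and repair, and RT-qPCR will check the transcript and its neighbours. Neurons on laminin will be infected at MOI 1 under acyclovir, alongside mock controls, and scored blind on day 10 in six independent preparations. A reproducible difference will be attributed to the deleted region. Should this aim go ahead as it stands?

The attribution requires that a difference in surviving neurons reflect a difference between the viruses, and that the viruses differ meaningfully only at the deleted region. At MOI 1, some neurons will escape infection, and only some infected neurons will express the transcript. This dilutes an effect and limits the interpretation of a null result, but should not create a positive one. Titration side by side makes infectious input comparable.

Acyclovir exposure and ten days in culture may themselves cost neurons, but both infected arms share these conditions, and mock wells show background loss. Blind scoring protects the comparison. Disturbance of neighbouring genes such as ICP0 is also covered, since their expression will be measured and the claim concerns the region, without assuming that the transcript is responsible.

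The remaining issue is the rest of the genome. A rescuant controls for stray mutations that it inherits from the mutant. However, HSV-1 stocks are mixed populations, and each plaque purification fixes whatever variants the chosen founder carried across roughly 152 kilobases. Expansion on Vero cells can enrich others. The pair could therefore differ in a fusion glycoprotein, a host shutoff function or thymidine kinase, the last being especially relevant when acyclovir is what prevents lytic killing. Such changes could alter neuronal survival while leaving Vero titres normal. Local Sanger sequencing and RT-qPCR would miss them, and prior publication does not exclude them. Six neuronal preparations would reproduce the artefact faithfully, because all receive the same two stocks.

The aim should go ahead with one addition: whole-genome sequencing of both expanded working stocks, deep enough to reveal substantial minority variants, before neurons are infected. If a plausibly consequential difference appears outside the deletion, the affected stock should be replaced with a matched isolate. A confounding variant is a realistic risk, although the pair may well prove clean. Sequencing costs little beside six primary preparations, and matching genomes would allow the attribution to be made with reasonable confidence.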